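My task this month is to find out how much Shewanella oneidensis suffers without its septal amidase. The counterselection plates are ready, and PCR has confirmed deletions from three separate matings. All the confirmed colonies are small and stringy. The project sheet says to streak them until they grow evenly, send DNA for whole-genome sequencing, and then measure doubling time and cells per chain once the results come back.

Waiting for even growth could cost me the very thing I am meant to measure. Five or so streaks can be enough for an amidase mutant to lose much of its slowness and chaining, and sequencing may reveal nothing to explain it. I am therefore moving the measurements to today.

All three isolates go into the freezer now, labeled with the platings already used in construction. From the same material I will record colony size and stringiness and make barely disturbed slides. I want every chain and clump counted, because short chains may be present throughout while the very long ones vanish. Broth can wait, as these cells may not manage it yet.

Afterward, the isolates and parent get at least five passages, or more if our working cultures go further, with a vial saved each time. I will compare briefly revived first and last vials together, trait by trait, and add sequencing of both plus complementation.

There is no established safe passage number, since the evidence is descriptive and limited to one species. Wherever early and late agree across isolates, I can use later cultures. Wherever they differ, I will report both with their passage counts and base severity on the earliest.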